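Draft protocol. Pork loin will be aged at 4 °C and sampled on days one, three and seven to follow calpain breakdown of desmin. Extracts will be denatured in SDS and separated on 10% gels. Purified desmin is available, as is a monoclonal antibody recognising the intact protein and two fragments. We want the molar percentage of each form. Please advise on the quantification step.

Comments. These percentages require a parent protein and its pieces to be counted on a common scale. A probe that responds unevenly to them inflates some shares at the expense of others, however evenly the gel is loaded.

Antibodies can behave this way, though the evidence is narrow and the cause unknown, so for desmin it is only a suspicion. Faintly detected fragments would make breakdown look too slow, and favoured ones would make it look too fast. A shared epitope cannot establish equal detection, so check the blot against an antibody-free measurement:

1. Digest purified desmin with calpain at 0.01, 0.1, 1 and 10 U/ml, and identify the fragments by mass spectrometry.
2. Stain and blot matching dilutions within both linear ranges.
3. Calculate each form's response as blot intensity × sequence-calculated mass ÷ Coomassie intensity.
4. Check that these responses hold when digest is added to denatured pork extract.
5. Divide each sample band by its response, and report it as a percentage of the corrected total for those three forms.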